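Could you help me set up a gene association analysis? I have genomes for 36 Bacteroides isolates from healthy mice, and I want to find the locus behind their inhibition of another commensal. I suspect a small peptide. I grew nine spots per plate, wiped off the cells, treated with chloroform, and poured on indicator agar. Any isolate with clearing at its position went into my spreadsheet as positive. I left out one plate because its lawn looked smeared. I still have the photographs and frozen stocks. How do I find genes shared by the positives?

Confirm the positive and negative labels first, because the gene search depends on them. A peptide that enters agar poorly can sit on the surface and apparently be spread by the pour. An inactive isolate may have inherited its neighbor's clearing, and the smeared plate may hold a real producer. With so few genomes, a handful of wrong labels could hide the locus.

1. Reopen every photograph, including the excluded one. Examine the entire lawn and make separate columns for clearing over a footprint, streaks joined to it, and isolated patches.
2. Follow streaks back toward possible sources. Change an isolate to unresolved wherever a streak or patch runs over its position. Do not give a patch to the closest isolate or assume it is a phage plaque.
3. Regrow each candidate and unresolved isolate on its own plate, with a producer-free plate in every batch. This will do the most for your analysis. Where the origin of clearing is uncertain, retest all nine isolates. Wider spacing is no substitute, since no safe distance is established.
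4. Outline the growth before wiping, pour consistently without swirling, and note where you poured and which way the agar ran. Call an isolate positive when inhibition recurs, whatever its outline. Keep it even if it inhibits its own lawn.
5. Pour replicates from a different side. The transport explanation has only thin support, but streaks that turn with the flow favor it. Similar gaps without a producer point to an overlay fault.
6. Build a gene presence table and test each gene family against the confirmed yes-or-no labels, accounting for relatedness and multiple testing. Omit unresolved isolates, and do not use cleared area as a trait. Check that your annotation includes short reading frames.
7. Where feasible, verify that deleting the leading candidate reduces inhibition and that complementation restores it.

Keep other kinds of genes in the search too, since streaking alone does not prove that the inhibitor is a peptide.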